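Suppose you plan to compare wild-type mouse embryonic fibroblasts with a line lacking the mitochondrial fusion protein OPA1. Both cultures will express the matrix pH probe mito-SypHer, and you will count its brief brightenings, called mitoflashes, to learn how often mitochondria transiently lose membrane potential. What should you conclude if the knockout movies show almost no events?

Do not conclude that depolarizations have stopped. In cultured mouse embryonic fibroblasts, OPA1 knockout removes nearly all detectable flashes while mitochondria depolarize about as often as normal. Results differ between labs, so test your own lines. Image SypHer together with the potential dye TMRM at 20 nM, at about one frame per second. Find a few dozen abrupt, reversible TMRM drops per genotype without viewing SypHer, then score each for a pH rise at the same place and time. Report both depolarizations per cell per minute and the fraction with a flash.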